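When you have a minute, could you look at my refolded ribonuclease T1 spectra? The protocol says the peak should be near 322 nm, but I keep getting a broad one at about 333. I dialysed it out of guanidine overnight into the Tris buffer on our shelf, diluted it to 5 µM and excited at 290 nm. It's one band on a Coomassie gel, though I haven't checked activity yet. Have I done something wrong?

Probably nothing serious. My best guess is that you have a mixture of folded and incompletely folded protein. The single buried tryptophan in native ribonuclease T1 emits near 322 nm and moves to about 350 nm on unfolding, so a mixture gives a broad peak in between. Both forms run as the same band on an SDS gel.

I'd suspect the buffer first. T1 is most stable around pH 5 and is strongly stabilised by salt, whereas shelf Tris is often pH 8 with no salt, and rises by about half a unit in the cold. The protein also refolds slowly because of proline isomerisation, especially when cold, and a single dialysis bath can leave guanidine behind. You can address all three by dialysing against two fresh changes of at least 100 volumes of 50 mM MES, pH 6, with 0.2 M NaCl, then leaving it for a few hours at room temperature. Spin it before measuring.

For a quick test, add NaCl to 0.5 M in an aliquot and follow the spectrum for an hour or two at room temperature. A narrower peak moving towards 322 nm supports incomplete folding. The ratio of intensities at 320 and 350 nm is easier to track than a broad maximum.

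If you have protein that was never unfolded, run it alongside, since instruments can differ by several nanometres. If that also reads 333 nm, your refolding may be fine. Excite at 295 nm to minimise tyrosine emission and subtract a buffer blank, because the water Raman peak falls at about 328 nm, right on your band.

Should yours remain red-shifted, compare reducing and nonreducing gels. T1 has two disulfides, and if it met a reducing agent it may need refolding again with a redox pair, such as 2 mM reduced and 0.4 mM oxidised glutathione. Specific activity against a native sample will then tell you how much you've recovered.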